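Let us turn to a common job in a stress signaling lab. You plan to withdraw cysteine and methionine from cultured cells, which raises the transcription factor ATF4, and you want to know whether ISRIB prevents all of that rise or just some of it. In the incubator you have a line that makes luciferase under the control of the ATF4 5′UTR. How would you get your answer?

Most of you would check the luciferase against a Western under ER stress, see ISRIB block both, and use luciferase from then on. But that agreement does not carry over to starvation. Take cysteine and methionine away from HEK293T cells, and 200 nM ISRIB wipes out the weak reporter induction while removing only part of the endogenous ATF4. You would announce total suppression with induced protein still there.

We know this for one reporter design, with light read at seven hours and protein at five. Nobody knows why it happens, and in another system you cannot assume that the two will agree.

So blot ATF4 itself, in your starved cells, at the hour your question concerns. The blot does pick up the leftover protein, though its superiority on identical samples remains unproven. Load fed, starved and tunicamycin samples, each with and without ISRIB. Why tunicamycin? If that response vanishes, you can't blame a surviving starvation band on dead compound. Then compare the starved, ISRIB-treated lane with the fed lane, and take your answer from there.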